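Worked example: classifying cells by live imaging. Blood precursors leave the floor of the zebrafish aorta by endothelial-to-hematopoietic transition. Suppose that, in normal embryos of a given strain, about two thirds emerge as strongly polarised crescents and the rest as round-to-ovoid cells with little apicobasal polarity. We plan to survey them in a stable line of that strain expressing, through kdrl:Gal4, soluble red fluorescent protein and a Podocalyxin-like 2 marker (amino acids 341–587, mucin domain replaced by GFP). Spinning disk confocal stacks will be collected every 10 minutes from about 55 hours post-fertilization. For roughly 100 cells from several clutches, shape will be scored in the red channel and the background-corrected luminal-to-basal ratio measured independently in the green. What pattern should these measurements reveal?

The measurements should reveal two groups, with shape and polarity largely agreeing. Roughly two thirds of the cells should be crescents with a luminal-to-basal green ratio well above one. The remainder should be round or ovoid, with ratios much nearer one.

Podocalyxin-family proteins are sorted to the apical membrane, which in the aorta faces the lumen. A crescent cell retains this domain as it bends, so GFP should concentrate along its inward-curving luminal surface. A cell with little apicobasal polarity has no strong apical domain in which to concentrate the marker. Because shape is scored from soluble red protein, agreement between the channels is not built into the classification.

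Could the marker itself change the proportions? Excess podocalyxin can reshape apical membranes, but much of that effect comes from the bulky, negatively charged mucin domain, which this construct lacks. The remaining tail would have to compete strongly enough for its binding partners to switch cells from one type to the other, and nothing about this stable line suggests that it does.

Emergence takes hours, so stacks every 10 minutes should follow each cell well enough to classify it and count it once. With 100 cells, the standard error on the crescent fraction is roughly five percentage points. Expect about 57 to 76 crescents with luminal enrichment, and the rest rounded with a fairly even distribution of marker.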